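A cholesterol efflux assay is meant to show how well serum draws cholesterol out of cells. With human serum, one transporter, ABCA1, carries a substantial share. Expect that share with mouse serum and you overestimate it severalfold, possibly because mice have less of the particle that accepts its cargo. An expectation formed in one species makes the next seem more similar than it is.

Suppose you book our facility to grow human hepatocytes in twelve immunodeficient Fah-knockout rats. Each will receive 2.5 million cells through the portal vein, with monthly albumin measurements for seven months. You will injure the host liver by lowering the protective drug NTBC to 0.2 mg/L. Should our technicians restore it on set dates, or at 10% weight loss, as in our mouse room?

The second option also carries a number across species. Such numbers bring along unstated assumptions about sizes and rates, so predictions lean toward the original animal. Here the mouse stands where human serum stood, and the quantity probably overestimated is the time left for rescue. Without NTBC, mice last four to eight weeks and rats about ten days. You risk losing recipients long before their grafts expand. And whereas an efflux estimate can be revised afterwards, rescue has to be right in advance.

We advise set dates, because weight does not reliably track liver injury in these rats. The reduced dose is no safeguard, since it kills in about three weeks if uninterrupted. Beginning one week before transplantation, alternate 7 days at 0.2 mg/L with 4 days at 5 mg/L. The evidence is limited, but expect nine-day injury phases to kill about half. Send us dated water changes for the whole experiment. We will rescue a thin or sick rat early, but will never postpone a change because it looks well.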